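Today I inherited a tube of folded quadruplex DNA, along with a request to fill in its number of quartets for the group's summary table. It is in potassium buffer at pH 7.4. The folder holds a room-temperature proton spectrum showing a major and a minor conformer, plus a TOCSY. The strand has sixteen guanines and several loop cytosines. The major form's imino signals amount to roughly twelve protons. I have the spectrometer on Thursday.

The natural first move is to divide twelve by four, perhaps cooling the probe to catch stragglers. But those cytosines bother me. If two pair against an outer quartet, protonation exchange could flatten that entire quartet's imino signal at this pH. The loops might stay mobile in the cold, so seeing twelve again would settle nothing.

I need a titration, especially its acidic end. I'll stay at 25 °C and collect pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. I mustn't reanneal, since that could redistribute my two conformers. Their resolved aromatic peaks will tell me whether the ratio holds. If a new fold appears, I can't carry its count back to 7.4.

At the point with the most imino intensity, I'll compute A/(4a), taking A as the major form's whole Hoogsteen imino area and a as its mean resolved one-proton area. Alkaline points are only supporting evidence, because solvent exchange also removes signals.

The precedent is slim, and three may be right. I'll trace each quartet's H1–H8 NOE cycle before filling in the table.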